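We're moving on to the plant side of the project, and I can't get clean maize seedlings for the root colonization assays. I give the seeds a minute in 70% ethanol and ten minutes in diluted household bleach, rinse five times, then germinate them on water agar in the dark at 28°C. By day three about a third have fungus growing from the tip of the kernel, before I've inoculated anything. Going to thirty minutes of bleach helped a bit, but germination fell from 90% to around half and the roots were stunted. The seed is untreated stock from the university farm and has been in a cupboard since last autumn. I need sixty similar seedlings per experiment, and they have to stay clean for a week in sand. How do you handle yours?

The fungus is probably inside the kernel, often Fusarium beneath the tip cap, where bleach can't reach. I'd go back to ten minutes of bleach and add a hot water treatment.

1. Start with about 150 similar-sized kernels, discarding cracked or discolored ones.
2. Use your ethanol step, then shake in about 2% sodium hypochlorite with a drop of Tween 20 and rinse five times.
3. Soak for four hours in sterile water at room temperature, transfer to sterile water at 60°C for five minutes, then cool immediately. Use plenty of preheated water so the temperature holds.
4. Germinate separately on half-strength potato dextrose agar, which reveals contamination better than water agar.
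5. On day three, plant clean seedlings with 1 to 2 cm roots in individual tubes of sand autoclaved on two successive days.

Seed lots differ in heat tolerance, so first compare zero, three and five minutes on twenty kernels each, scoring germination and fungus for a week. Include a fresh, untreated commercial lot if you can. If yours stays above roughly 10% contamination or falls below 80% germination, switch lots, and store the new seed dry at 4°C.

Keep a few uninoculated plants in each experiment and plate their crushed roots on day seven, since clean-looking seedlings can still carry bacterial endophytes.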